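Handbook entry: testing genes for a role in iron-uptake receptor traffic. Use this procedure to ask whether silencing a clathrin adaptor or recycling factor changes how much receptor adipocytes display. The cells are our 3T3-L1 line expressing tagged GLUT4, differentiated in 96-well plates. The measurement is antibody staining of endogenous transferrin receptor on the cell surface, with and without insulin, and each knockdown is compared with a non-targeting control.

1. Use the tagged line as usual. The known concern is with scoring knockdowns on tagged GLUT4, which in at least one 3T3-L1 line largely misses effects on the endogenous transporter. Here the readout is endogenous transferrin receptor, whose surface level responds to knockdowns about equally in that line and its parent. A duplicate parental plate is unnecessary.

2. Put non-targeting and test siRNAs on the same plate, so that they share differentiation and staining conditions. Confirm depletion as you would for any knockdown.

3. Serum-starve for 2 h, then treat with or without 100 nM insulin for 20 min. Starvation gives a low baseline against which to see stimulation.

4. Chill the cells to halt traffic and stain them intact with an antibody to the receptor's extracellular domain. This keeps internal receptor out of the signal.

5. Fix, add secondary antibody, subtract background and correct for cell number, so that cell loss is not counted as an effect.

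6. Express each result relative to its non-targeting control, and take reproducible changes forward as effects on surface transferrin receptor.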